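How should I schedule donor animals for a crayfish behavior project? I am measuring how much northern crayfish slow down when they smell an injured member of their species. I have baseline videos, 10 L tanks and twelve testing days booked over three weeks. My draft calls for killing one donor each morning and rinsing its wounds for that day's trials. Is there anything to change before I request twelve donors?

Make one pooled batch from three donors and freeze it in daily portions. Wound rinse from this species still triggers alarm after about a month at −20°C, even diluted to one donor per 10 L of working solution. Your schedule takes four times as many animals and makes donor differences inseparable from day effects.

Include both sexes. Chill the donors for ten minutes and split them along the midline, without anesthetics. Cut across both claw palms and three abdominal joints, flushing each cut face with 10 mL of water. Filter, pool, portion with spares and freeze immediately.

Each morning, thaw one portion and dilute it tenfold, which leaves a safety margin. Deliver 20 mL per tank within about 5 cm of the animal, and discard whatever remains after about 3.5 hours. The batch supplies 150 doses.

Results with frozen cue vary among labs, so check yours against water controls throughout. Add food odor before both observation periods to keep animals walking. Active cue should reduce movement more than water does.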